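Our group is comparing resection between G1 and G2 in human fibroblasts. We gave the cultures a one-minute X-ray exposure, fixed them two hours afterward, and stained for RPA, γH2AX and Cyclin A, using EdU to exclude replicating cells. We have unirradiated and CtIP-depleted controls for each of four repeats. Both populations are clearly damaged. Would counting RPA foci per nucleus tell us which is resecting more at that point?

It would, and you can use the slides you have. The time to worry about a lone endpoint is when an expressed nuclease such as I-PpoI has spent hours cutting ribosomal DNA. Waiting then extends the damage, which may be why G1 cells eventually gain RPA and come to resemble the others. Your X-rays stopped after a minute, so nothing has been recutting repaired sites.

Remove EdU-positive nuclei, then call the remaining Cyclin A-positive cells G2 and the negative ones G1. Count RPA foci with identical detection settings on coded images. For each phase and repeat, subtract the mean count in the matching unirradiated sample. G2 nuclei contain twice the DNA and receive roughly twice the breaks at a given dose, so also express the counts relative to DNA content.

Compare the phases as paired values across your four repeats, and confirm that CtIP depletion lowers the induced foci. Report the outcome as detectable resection at your dose and sampling time, which is the question you set out to answer.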